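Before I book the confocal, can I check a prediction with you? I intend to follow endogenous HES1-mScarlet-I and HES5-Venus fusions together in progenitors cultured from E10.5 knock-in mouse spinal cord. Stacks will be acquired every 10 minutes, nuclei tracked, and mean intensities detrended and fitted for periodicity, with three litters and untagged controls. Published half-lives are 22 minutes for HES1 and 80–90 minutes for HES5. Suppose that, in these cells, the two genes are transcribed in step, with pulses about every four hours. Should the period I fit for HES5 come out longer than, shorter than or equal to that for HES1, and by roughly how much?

Let's start with what we measure: mature fluorophore per nuclear volume, which is transcription smoothed by translation, maturation and decay. Smoothing delays and flattens pulses but preserves their spacing. Half-life can help set a feedback oscillator's period, but we have already fixed the transcriptional rhythm at four hours.

Could the different tags interfere? Maturation over tens of minutes, or modest stabilisation, changes lag and amplitude, while brightness changes noise. To alter the fitted period, they would have to nearly bury the rhythm. From the half-lives, we roughly estimate that HES1 retains 75% of the input's relative amplitude and HES5 30%, before maturation. That should leave strong pulses detectable, although weak HES5 traces will fit less reliably.

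What if one channel had no rhythm? Bleed-through or nuclear movement could lend it one, but these fluorophores separate well with sequential excitation, and stacks limit focus effects. Untagged cells show us the autofluorescence, and detrending well above four hours avoids imposing a period.

We should therefore get equal periods, about four hours each, with a difference near zero. HES5 should oscillate more shallowly and peak roughly 20 minutes later, though the tags could shift that lag.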